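When does a label stop meaning what we intended? A tracer injected into a mouse's cerebellar nuclei can reach nearby parabrachial neurons, probably along a fibre tract. Those neurons then mark their own targets, which enter the map as false cerebellar connections.

In mixed cultures, natural killer cells acquire the T cell marker CD3 through contact with activated T cells. A cytometrist who excludes everything bearing CD3 therefore discards real killer cells and underestimates their number.

Both labels remain readable after leaving the place that gave them meaning. Consider a worked case.

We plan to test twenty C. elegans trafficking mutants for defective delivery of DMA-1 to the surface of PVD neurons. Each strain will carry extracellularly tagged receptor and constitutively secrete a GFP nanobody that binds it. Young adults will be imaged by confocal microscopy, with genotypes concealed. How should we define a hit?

This label can also leave its starting place and keep reporting. Like CD3 on a killer cell, nanobody in an endosome is counted in the wrong category, here as surface receptor. A mutant that delivers normally but internalizes poorly could therefore look dim and become a false hit. Loss of the endocytic adaptor AP-2 does dim these neurons, probably by shrinking a large internal pool.

Since green marks receptor that is or once was exposed, define hits only after locating the signal. The movement occurs within one cell, so subcellular images are essential. Compare punctate with diffuse green in wild type, and check overlap with the late endosome marker RAB-7. Add a cytoplasmic red tag to DMA-1. Shortlist dim mutants that accumulate red-only receptor, provided that nanobody secretion persists. Treat those that merely lose green intensity and puncta as possible uptake mutants.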